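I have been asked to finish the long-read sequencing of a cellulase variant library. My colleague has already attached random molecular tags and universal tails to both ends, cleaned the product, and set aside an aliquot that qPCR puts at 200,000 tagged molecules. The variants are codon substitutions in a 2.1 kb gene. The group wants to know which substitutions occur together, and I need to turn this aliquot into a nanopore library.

Does this need anything beyond one PCR? I would divide amplification into four purified ten-cycle rounds if I were starting from a few dozen templates of widely differing lengths. That schedule gets enough DNA out of very little while keeping the long products.

Here I have 200,000 molecules, all 2.1 kb. There is no long class to preserve, and I should need nowhere near forty cycles. The input weighs about half a picogram, so reaching 500 ng takes a millionfold gain, or twenty perfect doublings.

I will run one reaction with universal primers and a proofreading polymerase for about 24 cycles, using the supplier's extension time, and add a couple of cycles only if yield is low. Then I will confirm a single band, clean with beads and quantify. By fmol ≈ 1,515 × ng / bp, 200 ng is about 144 fmol.

After ligation and sequencing, I will group reads by tag pair, reject chimeric pairings and call consensuses. Fifteen reads per molecule means at least three million reads. The routine preparation will do.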